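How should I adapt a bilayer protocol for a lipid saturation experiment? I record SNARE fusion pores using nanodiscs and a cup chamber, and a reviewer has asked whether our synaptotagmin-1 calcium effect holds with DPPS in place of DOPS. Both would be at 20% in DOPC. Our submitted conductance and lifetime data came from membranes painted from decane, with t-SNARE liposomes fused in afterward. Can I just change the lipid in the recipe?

No, because that recipe needs everything to dissolve in decane, and DPPS will not do so adequately. Your membranes may fail or, less obviously, seal with too little DPPS. Don't rely on heat or a chloroform premix to fix this. More DOPS data won't answer a question about saturated chains either. Put the lipids on from water, then supply decane once they are hydrated.

1. Suspend 9.4 mg DOPC and 2.3 mg DPPS in 0.5 mL pure water, giving about 30 mM total.
2. Take 5 µL and stir in 1 µL of t-SNARE liposomes (around 400 nM protein and 400 µM lipid). This replaces your later fusion step.
3. Cover the aperture with the drop and vacuum-desiccate for 60 minutes, keeping the cup horizontal.
4. Install the dry cup straight away and fill it (trans) with 10 mM KCl, 25 mM HEPES, pH 7.4.
5. Press down firmly on its top to force some buffer through the dried plug.
6. Add 100 mM KCl, 25 mM HEPES to the cis chamber.
7. Reseal with a fine brush dipped in decane containing no lipid, and watch the capacitance rise as the film thins.
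8. Flush loose material out with fresh cis buffer. Add v-SNARE nanodiscs when the current is quiet, and cut back the t-SNARE next time if multiple pores appear.

Give the reviewer a new DOPS set made by these same steps, so that preparation cannot explain the difference. Expect 0.5 mM free calcium to widen and stabilize synaptotagmin-1 pores with DOPS but not with DPPS. Since a tight seal cannot verify composition, and a missing response could mean a bad preparation, also try synaptotagmin-7. Its openings should become around ten times longer even with DPPS.

In your reply, acknowledge that the bilayer retains solvent and that its composition is inferred from function. Experience with this method is limited, so validate any other lipid or protein separately.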